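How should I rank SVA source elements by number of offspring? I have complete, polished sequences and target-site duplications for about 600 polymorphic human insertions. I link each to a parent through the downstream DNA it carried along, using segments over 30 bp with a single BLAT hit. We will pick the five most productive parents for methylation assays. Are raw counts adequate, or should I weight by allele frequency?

Fix the assignments before weighting anything. Transductions can be about 9 bp, often only the parent's target-site duplication (TSD), so your cutoff loses offspring. Demanding one hit also penalizes parents whose other offspring are in the reference.

Align insertions with short extras to candidate parents plus flanks, requiring a match directly after the parent's tail, beginning with its TSD. Use unrelated SVA flanks to gauge chance matches. Among multiple hits, exclude probable copies, meaning those followed by poly(A) or sharing a TSD pair with an SVA. Then rank with and without short calls.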